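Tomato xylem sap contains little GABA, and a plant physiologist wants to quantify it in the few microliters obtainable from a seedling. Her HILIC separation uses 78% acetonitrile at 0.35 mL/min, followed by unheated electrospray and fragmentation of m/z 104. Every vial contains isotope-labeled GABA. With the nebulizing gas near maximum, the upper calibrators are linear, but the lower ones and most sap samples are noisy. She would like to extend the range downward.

Start with where the ions go. GABA may arrive as [M+H]⁺ at 104 or as [M+ACN+H]⁺ at 145. Call their summed intensity S, and define R = I(104)/I(145). It follows that

I(104) = SR/(1 + R), and I(145) = S/(1 + R).

When R is small, the monitored signal is approximately SR. In an unheated spray, more nebulizing gas or liquid flow can sharply reduce R, probably partly through incomplete desolvation. If S doubled while R fell tenfold, 104 would weaken about fivefold while 145 roughly doubled. Watching only 104 would suggest poor ionization.

She should therefore measure both intensities in full scans at several gas and LC flows. She needs the column in place, because flow injection can overstate R. If R remains well below one with strong drying, 145 becomes the first-choice precursor, paired with fragments of GABA's skeleton. Dividing by the labeled standard's adduct area compensates for variable adduct formation.

These equations omit noise, and the supporting evidence does not extend to GABA. With settings fixed, she should compare both precursors in sap and keep the better one, requiring accuracy within ±20% and CV at most 20% at her target limit.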